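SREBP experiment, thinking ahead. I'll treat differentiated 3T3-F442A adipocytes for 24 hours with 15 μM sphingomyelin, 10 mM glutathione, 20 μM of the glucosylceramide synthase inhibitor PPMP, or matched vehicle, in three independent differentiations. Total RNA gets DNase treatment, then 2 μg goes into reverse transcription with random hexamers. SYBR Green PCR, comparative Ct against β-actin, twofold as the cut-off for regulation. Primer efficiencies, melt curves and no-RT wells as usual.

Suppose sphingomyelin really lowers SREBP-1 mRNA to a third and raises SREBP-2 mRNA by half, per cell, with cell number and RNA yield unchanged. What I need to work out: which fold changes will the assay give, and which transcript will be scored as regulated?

With cell number and RNA yield unchanged, 2 μg represents the same number of cells in each group, so per-cell changes carry through to the cDNA. Comparative Ct then reports each target's change divided by any change in β-actin.

Could sphingomyelin move β-actin enough to alter the scoring? Actin would have to fall by about a quarter to push SREBP-2 up to twofold, or by a third to hide the SREBP-1 decrease. It does fall substantially during adipocyte differentiation, but these cells are already differentiated and are compared with vehicle from the same batch. I have no particular reason to expect a day of 15 μM sphingomyelin to lower it further, and with equal RNA input, a consistent shift would appear in the raw actin Ct values I'm collecting anyway. It is reasonable to treat it as stable.

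At efficiencies near 100%, a fall to one third delays SREBP-1 by log2(3) cycles, giving a ΔΔCt of about +1.6. A rise by half brings SREBP-2 forward, giving a ΔΔCt of about −0.6. The twofold cut-off requires a full cycle in either direction, and typical scatter of a few tenths of a cycle is unlikely to carry either mean across it.

The assay should give about 0.33-fold for SREBP-1 and 1.5-fold for SREBP-2. Only SREBP-1 will be scored as regulated, while the real SREBP-2 increase will fall below the cut-off.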